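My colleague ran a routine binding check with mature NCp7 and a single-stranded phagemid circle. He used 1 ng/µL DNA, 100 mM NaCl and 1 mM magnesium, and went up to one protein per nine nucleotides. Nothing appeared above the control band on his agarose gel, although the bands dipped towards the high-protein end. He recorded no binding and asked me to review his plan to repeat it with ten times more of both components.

That dip is probably the binding he wanted. Under these conditions, NCp7 shrinks each circle enough to speed it through agarose despite the extra mass and reduced charge. Raising both concentrations would encourage the particles to fuse, and he would mistake the resulting smear for the onset of binding.

He should keep the DNA dilute, flank the titration with protein-free lanes to exclude uneven running, and extend it past one protein per eight nucleotides. He should score progressive acceleration as compaction, and record any trailing or well signal separately as aggregation.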